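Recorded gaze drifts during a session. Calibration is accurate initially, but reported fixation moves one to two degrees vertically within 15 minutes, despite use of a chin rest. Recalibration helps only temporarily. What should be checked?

Check first for the head settling. A chin rest alone still lets the head pitch and sink as the participant relaxes, which produces vertical error that returns after each recalibration. Add a forehead support, adjust the chair and table so that the person isn't stretching, and let them settle for a minute or two before calibrating.

Assuming a video tracker, the next suspect is pupil size. The pupil's centre shifts as it changes diameter with light adaptation or fatigue, which can produce errors of a degree or more. Calibrate at the task's background brightness, keep room lighting constant and allow about five minutes to adapt. Tiredness also lowers the eyelid over the pupil, typically pulling its estimated centre downwards. Breaks, a lower camera position and ellipse fitting, if available, help with that. Less often, the equipment is responsible, so tighten the camera mount, chin rest and monitor stand, and let the tracker warm up for 20 to 30 minutes.

To separate these, record one 15 minute session with a central fixation target every minute, no drift correction, and the eye video visible. Plot vertical error against time and pupil size. If the eye moves within the camera image and reseating the participant removes the error, it's posture. If error follows pupil size, confirm by alternating dark and bright backgrounds, which should reproduce it within seconds. Lid interference is visible in the video. If none fits, record a rigidly mounted artificial eye, since any drift then belongs to the equipment.

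Also confirm that corneal reflection tracking is on and stable, because pupil-only mode turns a fraction of a millimetre of slip into errors this large.

If some drift remains, use blocks of about five minutes, validate between them and recalibrate when error exceeds 0.5 to 1 degree. Existing data can often be rescued by subtracting a running offset estimated from known fixation periods, provided the shift is similar across the screen.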